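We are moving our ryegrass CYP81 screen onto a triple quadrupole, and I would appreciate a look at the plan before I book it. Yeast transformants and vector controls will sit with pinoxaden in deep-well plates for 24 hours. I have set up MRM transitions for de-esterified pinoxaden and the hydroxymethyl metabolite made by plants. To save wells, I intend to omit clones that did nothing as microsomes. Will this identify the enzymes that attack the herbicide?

Add a channel for the carboxylic acid, precursor m/z 347.2, which is your likeliest product. Over a day, oxidation can remove all detectable alcohol despite yeast's reductases, and your present transitions would record no oxidized product. Choose fragments from a standard or product-ion scan, monitor 331.2 and 333.2 too, and require signal above vector controls. Pilot this, since few conditions have been examined.

Restore the omitted clones, which may work in cells. Likewise, assay plate negatives as microsomes before declaring them inactive, even if their cultures oxidize an easier herbicide.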